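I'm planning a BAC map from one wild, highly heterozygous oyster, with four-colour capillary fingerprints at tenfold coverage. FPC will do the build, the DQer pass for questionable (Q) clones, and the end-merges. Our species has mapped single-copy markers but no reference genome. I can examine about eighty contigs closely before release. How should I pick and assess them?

Notice that your assembly and its clean-up recognise overlap in the same way. An error in that recognition gets reproduced, and then looks trustworthy. Eye scans that detect just one polarization of light can show a false gap in intact tissue, and every further slice seems to confirm it.

For you, the further slices would be stricter cutoffs, which are all that the DQer tries. In grapevine, false joins can share so many bands that they form in the first build and usually withstand 1e-60. If oyster does likewise, which is only a suspicion, inspecting your eighty weakest merges would make the map seem cleaner than it is.

Choose mainly by Q fraction, because contigs still Q-rich after DQing may be chimeric. Start above about 20%, or twice your average, ignoring tiny contigs with one Q clone, and add any with conflicting markers. Findings differ among labs, so reserve perhaps twenty places for random low-Q contigs and late merges, and see which group yields more chimeras. Test markers on several clones from each part of every chosen contig. Remove a lone dissenting clone, and split only when two or more clones anchor to each of two separate regions.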